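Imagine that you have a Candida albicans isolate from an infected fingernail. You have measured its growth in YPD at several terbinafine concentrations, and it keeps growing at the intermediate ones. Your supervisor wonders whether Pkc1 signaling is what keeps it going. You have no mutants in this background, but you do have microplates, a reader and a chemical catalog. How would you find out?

Most people would order cercosporamide for its selectivity, but with terbinafine it can give a false negative. It reportedly even protects hypersensitive mutants. Yet it works with fluconazole, which targets the same pathway, so you must check compatibility drug by drug. Order staurosporine, find the highest dose allowing about 90% growth, and compare terbinafine curves with and without it. The evidence behind this choice is limited, so watch for wells where the inhibitor improves growth, which signals interference. Increased sensitivity points toward Pkc1, though staurosporine hits many kinases and proof needs genetics.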